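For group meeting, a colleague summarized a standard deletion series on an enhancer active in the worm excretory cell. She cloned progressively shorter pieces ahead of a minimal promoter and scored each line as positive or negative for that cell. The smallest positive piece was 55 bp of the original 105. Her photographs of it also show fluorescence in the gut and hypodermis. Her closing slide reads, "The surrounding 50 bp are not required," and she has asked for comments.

The gut and hypodermal fluorescence shows that trimming changed how this element behaves, which a positive-or-negative score conceals. The small piece may be broadly active, with the excretory cell merely included. It could still be inactive at the original length with altered flanks, where its junctions and spacing would differ. The slide therefore claims too much.

She should rescore by tissue and compare everything with her shortest specific construct, retaining sequence past the conserved stretch. The essential addition is equal-length replacement of each flank and of both, paired with the equivalent deletions.

Any blank result needs several independent marker-bearing lines, an intact control, another filler and intervening native truncations. She should not write it off as a newly introduced repressor site, particularly if each flank gives it separately.

Reversing, bisecting and block-mutating the 55 bp would then reveal orientation dependence or opposing activities, with notable mutations repeated in the specific construct. The flanks may yet prove unimportant, since precedent is slim. Today the slide should read, "In isolation, 55 bp drives expression in several tissues, including the excretory cell."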